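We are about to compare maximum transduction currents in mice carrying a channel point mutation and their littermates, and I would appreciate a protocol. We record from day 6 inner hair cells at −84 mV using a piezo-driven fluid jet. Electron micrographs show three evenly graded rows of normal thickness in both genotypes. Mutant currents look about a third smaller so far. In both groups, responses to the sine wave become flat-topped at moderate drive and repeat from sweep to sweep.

An ordinary sinusoidal amplitude series will answer this. A jet can underestimate the maximum when extra, thickened or crowded rows move poorly and separate before all their channels open. Your micrographs show normal architecture, and the repeatable flat peaks indicate safe saturation, so you have no reason to add an offset step to recruit more current.

1. Match the groups for age and cochlear position. Keep the holding potential, temperature and solutions constant, especially extracellular calcium, which affects current size. Record blind to genotype if you can.
2. Use the same jet tip size, distance and angle throughout. Balance the resting pressure so that no steady flow pushes or pulls the bundle.
3. Establish the whole-cell recording, note leak and series resistance, and save the response to a small reference stimulus.
4. Deliver short bursts, such as five cycles at 50 Hz, several seconds apart. Raise the amplitude gradually while watching the bundle.
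5. Stop when the peaks flatten and a small further increase adds no current. Check that the opposite half-cycle closes the channels. Establishing saturation in each cell matters most, because a given driver voltage does not deflect every bundle equally.
6. Average several sweeps at that amplitude. Take the maximum as the peak-to-peak difference between the closed level and the saturated inward current.
7. Repeat the reference stimulus. Reject sweeps collected after a lasting loss of current, visible damage or a substantial change in series resistance.
8. Compare the genotypes, accounting for cells that came from the same mouse, and report the difference with its confidence interval.

If the deficit persists, report it as a reduced maximum transduction current. Deciding whether it reflects fewer working channels or less current through each will require a separate measurement, such as single-channel recording.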